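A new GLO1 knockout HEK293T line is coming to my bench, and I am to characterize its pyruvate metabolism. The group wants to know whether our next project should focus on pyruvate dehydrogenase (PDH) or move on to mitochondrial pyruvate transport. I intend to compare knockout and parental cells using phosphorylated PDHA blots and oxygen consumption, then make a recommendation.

Normally I would rule out PDH if its inhibitory phosphorylation looked unchanged, but GLO1 loss lowers activity without detectably raising that signal. Respiration is no safeguard: with peroxide, it rises even while oxidized DLAT cysteines inhibit PDH.

Findings vary among groups, so I'll test our line. I'll split each knockout and parental sample between the blot and a mitochondrial lysate assay of pyruvate-dependent NADH production, with lactate dehydrogenase blocked by 0.2 mM GNE-140. If activity is down and phosphorylation isn't up, I'll report the rates, test DLAT oxidation and recommend staying with PDH.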